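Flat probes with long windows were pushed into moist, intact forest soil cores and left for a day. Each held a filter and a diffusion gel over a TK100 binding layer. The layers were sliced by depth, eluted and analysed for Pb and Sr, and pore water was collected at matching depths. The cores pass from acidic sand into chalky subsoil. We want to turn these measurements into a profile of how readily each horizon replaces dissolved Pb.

Follow the Pb from the soil to the vial to see what the calculation assumes.

1. The resin keeps dissolved Pb near zero behind a diffusion layer of thickness Δg. If the concentration at the probe face is c, Fick's law gives the flux J = Dc/Δg, where D is the diffusion coefficient.
2. A slice with exposed area A collects M = JAt in time t. The time-averaged face concentration is therefore cDGT = MΔg/(DAt).
3. Elution recovers a fraction fe, specific to the resin and eluate fraction. From the measured concentration ce and the slice and eluate volumes, M = ce(Vlayer + Veluate)/fe.
4. Divide by the pore water concentration at that depth to obtain R = cDGT/csolution. If the probe only removes metal, R cannot exceed 1. Rapid replenishment holds it near 1, whereas a value around 0.2 means limited resupply.
5. Now consider charge balance. TK100 gives up protons for the cations it captures. These can diffuse into the soil and displace sorbed Pb, raising c, M and R together. The assumption in step 4 then fails.

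The profile must therefore be measured with Chelex probes, under identical conditions in matching cores. Repeat steps 2 to 4 for each slice, and rely on Chelex wherever TK100 is clearly higher. Allow for an excess of roughly three to ten times, probably greatest in the weakly buffered sand, although chalk does not guarantee protection. The shape of the profile can thus be distorted, and no single divisor repairs it.

An R above 1 indicates mobilization once measurement errors are excluded, but a small R can triple and remain below 1. The existing profile is only an upper bound. The proton explanation still lacks direct confirmation, so compare face and bulk pH and measure each horizon's acid buffering.

Retain the TK100 slices for Sr and isotope ratios, checking Pb ratios between resins wherever deposited and geological Pb mix.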